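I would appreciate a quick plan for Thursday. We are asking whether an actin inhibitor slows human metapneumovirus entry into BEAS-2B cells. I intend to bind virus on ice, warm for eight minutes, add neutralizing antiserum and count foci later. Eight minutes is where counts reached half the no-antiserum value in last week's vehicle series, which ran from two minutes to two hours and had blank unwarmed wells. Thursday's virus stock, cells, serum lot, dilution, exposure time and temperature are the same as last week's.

Keep your eight minutes.

Trouble arises when the interval is borrowed from another kind of measurement or another reagent. With human astrovirus 1, for instance, genome release is halfway in about 45 minutes, yet half-escape can require an hour with a monoclonal or two hours with serum. Scheduling antibody from the release time can then leave too few control foci. Your interval comes from the same virus, cells and stopping treatment, with samples on both sides of the midpoint and a clean zero. It is already the number you need, and such fast escape is reasonable for metapneumovirus.

1. Lay out replicate vehicle and inhibitor wells with matched solvent concentrations. Give each condition wells with and without antiserum.

2. Bind the virus on ice and wash with cold medium. On a separate plate, add antiserum before warming as your routine check on neutralization.

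3. Warm the test plates exactly as you did last week. Stagger the additions so that every well gets eight minutes, since a minute's error matters over so short an interval.

4. Apply antiserum under the established conditions, and give the comparison wells the same medium changes. Incubate, stain and count, checking that the inhibitor has not detached cells.

5. Within each condition, divide foci with antiserum by foci without it. Expect about 0.5 for vehicle and almost nothing on the unwarmed plate.

6. Repeat on independent days and compare the fractions. A consistently lower fraction with inhibitor supports slower entry. Report it as delayed escape from antiserum, and check any positive finding with an antibody-free assay, such as a fusion assay, by comparing fold changes.

You do not need another pilot before Thursday. Make a new curve if you later change the virus, the cells or any part of the antiserum treatment.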